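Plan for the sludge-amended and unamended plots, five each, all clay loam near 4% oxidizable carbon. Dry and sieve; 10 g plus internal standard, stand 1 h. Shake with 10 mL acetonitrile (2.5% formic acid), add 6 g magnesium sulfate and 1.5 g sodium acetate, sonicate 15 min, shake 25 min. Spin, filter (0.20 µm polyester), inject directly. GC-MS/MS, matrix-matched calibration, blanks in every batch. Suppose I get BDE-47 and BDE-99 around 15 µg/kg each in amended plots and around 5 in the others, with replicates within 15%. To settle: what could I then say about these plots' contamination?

Could one acetonitrile extraction leave enough PBDE behind to mislead? Acid, sonication and shaking should release much of it, and the internal standard, added beforehand, corrects for handling losses. Aged residues may extract less fully than a fresh spike, which would make the values somewhat low. But the plots share texture and carbon content, so that bias should be similar throughout. Faking this contrast would take threefold poorer recovery in the unamended plots alone, and agreement within 15% argues against erratic extraction.

With clean blanks, I could say that both sets contain BDE-47 and BDE-99, and that amended plots carry about three times as much, roughly 10 µg/kg extra of each, consistent with input from sludge.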